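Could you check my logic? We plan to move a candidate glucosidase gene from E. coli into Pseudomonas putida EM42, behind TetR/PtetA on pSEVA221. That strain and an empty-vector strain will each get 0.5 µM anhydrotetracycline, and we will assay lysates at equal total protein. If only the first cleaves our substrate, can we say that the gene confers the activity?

Unequal growth is the obvious worry, but matching total protein covers that. What catches my eye is a switch borrowed from another host, since supposedly silent constructs can be active. One mouse reporter, for instance, inexplicably lights up blood vessels without its activating enzyme.

Your cassette can be almost fully on in P. putida without inducer, despite behaving in E. coli. Labs get mixed results with Tet designs, so anyone claiming inducibility should test their exact plasmid.

To mislead you, though, that expression would have to reach your negative control, as it would if you were comparing induced with uninduced cells. Your control has no copy of the gene to express. Whether the enzyme appears before or after induction cannot change which strain has it. Run the assay as planned, and if only the gene-bearing lysate cleaves the substrate, conclude that the gene confers the activity.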